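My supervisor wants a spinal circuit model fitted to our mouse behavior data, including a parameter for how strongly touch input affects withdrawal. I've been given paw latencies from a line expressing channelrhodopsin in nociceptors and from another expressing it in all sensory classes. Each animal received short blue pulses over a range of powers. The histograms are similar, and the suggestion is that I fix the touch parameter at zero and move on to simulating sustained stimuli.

Setting that parameter to zero would claim more than these data support. Every trial began with a sharp edge of light, driving the fibers in near unison. Populations that give matching behavior under those conditions may diverge when input builds slowly, and my simulations would miss that entirely.

I need both lines measured with ramps as well as pulses, in counterbalanced order. I'll ask for a mounted source rising linearly from zero over 15 s and shutting off at withdrawal. A pilot should set one common peak intensity so that the faster line responds around 1–2 s. Seven or more ramps per mouse, with at least two minutes of rest, is a sensible start.

My fitting targets will include each mouse's median latency and its SD divided by its mean. Pooling trials would confuse differences among animals with fluctuation within one. Nonresponses will enter as censored observations.

Even a clear separation wouldn't prove inhibition by touch fibers. That explanation remains untested, and opsin desensitization could contribute. For now, the parameter stays free.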